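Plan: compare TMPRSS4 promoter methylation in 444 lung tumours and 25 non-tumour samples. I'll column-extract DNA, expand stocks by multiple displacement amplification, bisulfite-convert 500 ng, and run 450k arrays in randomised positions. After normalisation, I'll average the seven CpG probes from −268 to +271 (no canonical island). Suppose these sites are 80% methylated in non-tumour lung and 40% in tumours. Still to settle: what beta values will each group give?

Let's draw one methylated CpG and carry it through the workflow. It survives column extraction intact. Then we reach multiple displacement amplification, where phi29 polymerase copies the DNA using ordinary dCTP. There is no methyltransferase present, so every new strand has plain cytosine at that position. Bisulfite converts it to uracil, and the array reads it as unmethylated.

Could enough original DNA remain to help us? Amplification is typically hundreds-fold to thousands-fold. Even at just a hundredfold, our 80% becomes 0.8% and our 40% becomes 0.4%. That difference of 0.004 in beta is lost in the array background.

We might also ask whether the probes misreport this promoter through cross-hybridisation, underlying variants or the two probe chemistries. Those effects can shift individual values, but with seven probes, normalisation and randomised positions, they would be unlikely to create or hide a 40-point difference. Here the probes will correctly report DNA that has lost its methylation. The absence of a canonical island changes nothing.

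So we should expect both groups to sit at the unmethylated floor, with beta values of roughly 0.02 to 0.10 and no meaningful difference, instead of 0.8 and 0.4. The same collapse will occur across the genome, and normalisation cannot recover it. We need to bisulfite-convert 500 ng of unamplified DNA. The array protocol's own amplification is harmless because it follows conversion, when methylation is already encoded as sequence. For scarce samples, we can use targeted bisulfite pyrosequencing on the original extract. With native DNA, we should see about 0.8 in non-tumour lung and 0.4 in tumours.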